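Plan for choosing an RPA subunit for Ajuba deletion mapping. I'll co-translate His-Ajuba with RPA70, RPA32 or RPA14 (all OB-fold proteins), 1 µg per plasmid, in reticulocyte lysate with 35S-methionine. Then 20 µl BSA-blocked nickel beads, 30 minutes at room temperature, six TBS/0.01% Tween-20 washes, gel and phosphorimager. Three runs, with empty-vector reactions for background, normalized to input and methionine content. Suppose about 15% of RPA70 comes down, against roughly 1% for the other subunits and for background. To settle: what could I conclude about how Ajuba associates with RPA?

If my mapping later failed despite clean controls, what would have misled me? General stickiness is one candidate, but it would need to explain a fifteenfold preference. RPA70 without His-Ajuba stays near 1%, which excludes the beads, and RPA32 and RPA14 stay there too, which argues against Ajuba collecting OB folds indiscriminately.

The step those controls cannot see is bridging in the lysate. RPA70 is much the strongest DNA binder of the three, and nucleic acid is present. However, the plasmid is mostly double-stranded, RPA strongly prefers single-stranded DNA, and Ajuba would also have to hold the same nucleic acid through six washes. I think that is an unlikely source of 15% recovery, and a nuclease-treated sample would check it cheaply. Bridging by an assembled RPA trimer also looks unlikely, since enucleate reticulocytes should supply little RPA and the smaller subunits are not recovered.

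I would conclude that Ajuba associates preferentially with RPA70, without needing the other subunits co-expressed, and I would use RPA70 for deletion mapping. It is the likely contact within RPA, although proving direct binding would take purified proteins. I would not exclude additional contacts with RPA32 or RPA14 in the intact trimer, because they may fold poorly alone.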